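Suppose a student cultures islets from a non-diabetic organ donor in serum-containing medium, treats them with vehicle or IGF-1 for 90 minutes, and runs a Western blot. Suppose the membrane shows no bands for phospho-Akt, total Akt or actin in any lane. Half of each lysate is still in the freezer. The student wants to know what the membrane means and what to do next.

**1. When can a sound islet blot show no response to IGF-1?**

In non-diabetic human islets kept in serum, IGF-1 alone can leave Thr308 and Ser473 near baseline at 90 minutes, although IGF-1 plus the insulin sensitizer MSDC-0160 raises both. The cause is unknown and results differ between labs. Someone with a flat response on an otherwise good blot should therefore compare vehicle, each agent and both in their own islets.

**2. Could that explain this membrane?**

It could not, because total Akt and actin are missing too. A poor response to IGF-1 would not remove either protein, and certainly not from the vehicle lane. The obvious reading is correct: something failed in sample preparation, loading, transfer or detection. The membrane says nothing about signaling.

**3. What should the student do next?**

The student should troubleshoot in the ordinary way, since a sensitizer cannot repair a blank blot. That means measuring protein in the saved lysates, staining the membrane to check transfer, and checking the antibodies and detection reagent. Once the fault is fixed, the student should repeat the blot.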